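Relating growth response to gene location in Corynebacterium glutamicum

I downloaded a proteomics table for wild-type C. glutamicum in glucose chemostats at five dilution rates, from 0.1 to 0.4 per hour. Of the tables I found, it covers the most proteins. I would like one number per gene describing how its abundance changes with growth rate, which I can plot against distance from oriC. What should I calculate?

Best answer: Calculate the slope of log abundance against growth rate, but first go back for the tables you passed over. That will matter more than any fitting detail. However good its coverage, one study gives slopes shaped by its own errors and culture conditions. Many would change sign in another study, and your plot could come out flat or tilted the wrong way.

1. Gather all wild-type, steady-state datasets whose growth rates span twofold or more, ideally reaching dozens of conditions. Batch cultures count, as does ribosome profiling if you accept synthesis as a proxy.
2. Use one reference genome and express everything as copy fractions. For mass fractions, divide by molecular weight and rescale each sample to sum to one.
3. In each table, drop genes seen in fewer than half the conditions. Add a pseudocount near the lowest detected fraction, around 10⁻⁸. Run it again with zeros left out, since they can drive a fit.
4. Fit ln(fraction) against growth rate table by table, with at least three conditions, saving slope k and standard error SE. Pooling the raw values would let differences between laboratories pose as growth effects.
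5. For genes found in most tables, take Σ(k/SE²)/Σ(1/SE²). Look over the weights, because a few points can line up by luck and earn a tiny SE.

Alongside your plot, show the trend from each table and how often their signs agree. Then repeat the whole calculation on random subsets of conditions, about 100 at each of several sizes, and graph the correlation with oriC distance against size. A curve that has not leveled off suggests that the true association is stronger than your estimate.

The cutoffs and weights are practical defaults, so vary them. Also remember that the result averages across environments and will not describe glucose limitation specifically.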